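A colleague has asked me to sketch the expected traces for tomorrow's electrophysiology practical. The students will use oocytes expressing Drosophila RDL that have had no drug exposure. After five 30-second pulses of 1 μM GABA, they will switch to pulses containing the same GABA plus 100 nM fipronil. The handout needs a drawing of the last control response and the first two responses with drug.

Do I need to draw an initial rise? I would for lotilaner, which can enlarge the first response when it meets unexposed fly RDL together with low GABA, and only afterward inhibits. But tomorrow's drug is fipronil, an open-channel blocker that inhibits from the first pulse, so the ordinary picture of accumulating block is right. I'll draw the first peak at about four-fifths of control, let the current sink to roughly half of control by 30 seconds, and make the second peak smaller again, at around a third.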